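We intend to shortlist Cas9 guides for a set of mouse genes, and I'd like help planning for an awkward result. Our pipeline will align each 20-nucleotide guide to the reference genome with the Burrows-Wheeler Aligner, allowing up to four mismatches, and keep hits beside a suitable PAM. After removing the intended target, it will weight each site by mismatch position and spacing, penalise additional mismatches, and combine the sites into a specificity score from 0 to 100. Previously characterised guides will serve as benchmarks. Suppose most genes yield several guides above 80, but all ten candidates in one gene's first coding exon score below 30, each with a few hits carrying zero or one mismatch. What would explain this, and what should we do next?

The likeliest explanation is that this exon has near-identical copies elsewhere, in a paralogue, pseudogene or segmental duplication. A few perfect or single-mismatch sites will sink a score, and all ten guides failing together points to a shared duplicated stretch.

Could the four-mismatch limit be distorting the ranking? More distant sites are numerous, but each is very unlikely to be cut. Including them might reshuffle guides with similar scores, but it would only add penalties and could not rescue these ten, whose close matches you have already found.

The low scores therefore stand. Align the whole exon to the genome and see whether the hits cluster at the same few loci, confirming that these are separate chromosomal locations rather than alternate assembly copies of your target. Then design guides in another early coding exon shared by the relevant transcripts. If the whole gene is duplicated, choose sites where the copies lack the PAM or have several PAM-proximal mismatches, and sequence those copies after editing. Proceed with the high-scoring guides for the other genes.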